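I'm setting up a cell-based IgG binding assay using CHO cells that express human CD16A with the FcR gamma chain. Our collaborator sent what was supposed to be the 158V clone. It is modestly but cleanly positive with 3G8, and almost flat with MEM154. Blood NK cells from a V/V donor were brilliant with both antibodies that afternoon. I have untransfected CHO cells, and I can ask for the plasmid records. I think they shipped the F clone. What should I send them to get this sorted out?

Send them a request for the verified construct sequence, and hold off on reporting a mix-up. Your cells could well be V. In NK-92 transfectants, V can stain weakly with MEM154 despite clear 3G8 staining, probably because the cells have much less receptor than blood NK cells. That explanation is unproven and may not carry over to CHO, but your donor tube cannot rule it out. It only tested the reagent on receptor-rich cells.

Here is how I would proceed.

1. Relabel the flask "CD16A-positive by 3G8; residue 158 undetermined."
2. Sequence the cells you received. This is the decisive step, since plasmid records cannot exclude a swapped vial. Prepare RNA, make cDNA, and amplify and sequence the region spanning residues 48 and 158. Run a tube without reverse transcriptase to detect DNA carryover. Include untransfected CHO cells, which should give no human CD16A product. If both variants were ever transfected together, use deep sequencing to measure their proportions.
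3. Quantify expression as the 3G8 geometric mean divided by the isotype geometric mean, for both the clone and the donor cells. This will show roughly how large the gap is, although 3G8 has some preference for V.
4. If you want a staining check for later passages, obtain sequence-verified V and F CHO transfectants with about the same 3G8 signal as yours. Grow and stain all three together on several occasions. Use MEM154, alone or relative to 3G8, only if the known lines consistently separate. If they overlap, a flat histogram tells you nothing about the variant.

Don't substitute IgG binding for the sequence, because it also depends on receptor number. Coaxing the 3G8 signal upward would not prove that MEM154 can see V either.

If the cDNA encodes F, send that result and request a replacement. If it encodes V, keep the clone, however faint MEM154 looks.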